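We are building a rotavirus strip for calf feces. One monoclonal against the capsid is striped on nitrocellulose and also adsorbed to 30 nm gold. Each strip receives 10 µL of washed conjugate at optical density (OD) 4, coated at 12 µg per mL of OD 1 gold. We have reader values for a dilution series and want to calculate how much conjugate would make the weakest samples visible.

Start with what makes a line. A virus particle must carry gold and also be caught, so roughly:

Signal ∝ antigen amount × gold per antigen × probability of capture.

Adding detector raises the second term, which is why more seems better. However, detector binds during the whole migration, while the stripe gets a brief chance at whichever identical epitopes remain exposed. The third term can therefore fall, even with washed conjugate and a repetitive capsid. Weak samples should suffer most because they have the most detector per virion.

Next, express the supply:

Nominal antibody per strip = loading × OD × volume.

Ours is 12 × 4 × 0.010 = 0.48 µg. Loading and OD both raise this amount, so either can reduce capture. They are not interchangeable, since OD sets particle number and loading also affects stability. Nothing here tells us which side of the peak we occupy, so we must measure both together.

1. Establish the loading scale by salt-challenging OD 1 gold with increasing antibody. Call the lowest loading that preserves A540/A620 near 3 M.
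2. Make blocked, washed conjugates at 0.5M, M, 1.5M and 2M, checking spectra for aggregation. Add levels if these do not bracket 12 µg/mL.
3. Pair each with OD 0.5, 1, 2, 4, 6 and 8, always using 10 µL.
4. Measure signal and background on duplicate blanks and positives, including weak fecal extract.
5. Select the highest stable signal with clean blanks, extending any boundary it touches. Then explore more capture antibody or another buffer.
6. Compare detection limits before and after using replicated serial dilutions.

This model rests on sparse evidence, and laboratories see different trends. Optima can lie near OD 0.5 or at a background ceiling of OD 4–6. Check whether your own line fades as detector rises at fixed antigen.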